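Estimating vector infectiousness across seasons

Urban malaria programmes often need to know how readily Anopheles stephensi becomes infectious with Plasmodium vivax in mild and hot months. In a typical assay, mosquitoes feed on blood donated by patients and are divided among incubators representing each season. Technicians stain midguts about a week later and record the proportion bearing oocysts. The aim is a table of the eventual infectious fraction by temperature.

Measure, at each temperature, the probability that an oocyst-positive mosquito ever develops gland sporozoites. Dissect 10–60 mosquitoes daily until gland prevalence stops rising, then divide that plateau by oocyst prevalence, O, to obtain conversion, C. Tabulate O, C and the infectious fraction O × C, keeping development time separate.

Midguts alone can mislead because heat can also defeat established infections. In laboratory Anopheles gambiae, Plasmodium falciparum conversion is nearly complete at moderate temperatures but, on limited evidence, only about one in seven at a constant 30 °C. Plasmodium vivax needs its own measurements.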